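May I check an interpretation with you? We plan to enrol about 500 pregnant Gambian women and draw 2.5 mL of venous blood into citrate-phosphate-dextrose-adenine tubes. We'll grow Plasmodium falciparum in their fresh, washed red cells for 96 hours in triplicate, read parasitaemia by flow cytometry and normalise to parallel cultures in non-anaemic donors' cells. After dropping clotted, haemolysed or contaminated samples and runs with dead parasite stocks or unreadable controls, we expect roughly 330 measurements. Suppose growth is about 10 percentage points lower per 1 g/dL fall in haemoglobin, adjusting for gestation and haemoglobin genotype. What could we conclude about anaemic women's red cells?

The cells first meet citrate, phosphate, dextrose and adenine. Besides preventing clotting, this mixture is mildly acidic and sustains red-cell ATP, but brief exposure followed by washing should leave little lasting difference between women. It also dilutes blood by roughly an eighth, so haemoglobin should be measured separately or corrected. Washing removes plasma, antibodies and most free drug, and the common culture medium then gives all cells the same surroundings.

At readout, a nucleic acid dye can also stain reticulocyte RNA and residual leucocytes. This background would have to vary strongly with haemoglobin and rival the parasite signal. After two multiplication cycles it should be small, and extra reticulocytes in anaemic samples would tend to raise apparent growth, opposite to the result. Uninfected wells from each woman would show its size.

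Losing about a third of the samples deserves thought, because anaemic women's cells might tolerate handling less well. However, dead stocks and unreadable controls remove whole runs regardless of who donated, while clotting and contamination mainly reflect collection and technique. Haemolysis is the most plausible exception, but losing more anaemic women would chiefly cost precision. To manufacture a gap of about 30 points across 3 g/dL, the exclusions would have to remove specifically those anaemic samples that support good growth, or non-anaemic samples that support poor growth, in large numbers. Nothing in these steps suggests that, and comparing haemoglobin in retained and excluded women is a reasonable check.

The interpretation holds: red cells from more anaemic pregnant women support less P. falciparum growth in vitro, by about 10 percentage points of control growth per 1 g/dL, after allowing for gestation and haemoglobin genotype. Because the cells are washed, the difference lies in the cells themselves, plausibly through iron deficiency and microcytosis. The assay does not separate poorer invasion from poorer replication, establish iron deficiency as the cause, or measure protection from clinical malaria.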